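Milk stored in 75% ethanol seems a hopeless sample for digesting away host DNA, since damaged bacteria should lose theirs too. Yet enough bacterial DNA can persist for sensitive sequencing, for reasons still unknown. Rejecting a method because the signal "cannot survive" may therefore sacrifice an answer that a pilot would supply.

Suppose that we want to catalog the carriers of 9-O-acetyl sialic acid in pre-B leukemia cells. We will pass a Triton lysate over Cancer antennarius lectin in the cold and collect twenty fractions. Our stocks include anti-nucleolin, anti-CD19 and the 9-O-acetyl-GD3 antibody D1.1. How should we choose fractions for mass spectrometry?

A D1.1 blot invites the same dismissal as the milk digestion, with electrophoresis as the supposed destroyer and a fragile sugar modification as its victim. Skipping it would forfeit a direct screen and encourage us to ascribe all D1.1 reactivity to lipid.

On proteins, however, this modification can survive SDS-PAGE and transfer, and D1.1 detects many proteins in these lysates, so even cell staining cannot be read as ganglioside alone. Bind in 50 mM calcium chloride, elute with 200 mM citrate, and blot input, flow-through and eluates. Expect a few eluted bands, including one near 75 kDa and one near 100 kDa attributed to sialylated nucleolin, and submit the fractions containing them.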